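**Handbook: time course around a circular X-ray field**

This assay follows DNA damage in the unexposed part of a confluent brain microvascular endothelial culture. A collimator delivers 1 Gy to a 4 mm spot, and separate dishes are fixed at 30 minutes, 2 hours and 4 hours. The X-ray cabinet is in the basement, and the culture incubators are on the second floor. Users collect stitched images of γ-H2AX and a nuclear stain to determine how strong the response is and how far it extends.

The natural plan is to return the dishes upstairs and let travelling shams account for the journey. Avoid this, because movement can reduce damage millimetres from the spot. Cells seem to renew the signal as they pass it along, and sloshing probably dilutes the messengers that keep it going.

1. Set up temperature and pH control in the cabinet, and add any drugs beforehand. This removes the need to touch dishes later.
2. Put radiosensitive film under each dish, so that the field can be located afterwards.
3. Irradiate, then leave the dish motionless in the same medium until you fix it in place. This step matters most, because it preserves the unstirred layer over the cells. Treat shams alike.
4. If some dishes must go upstairs, pair them with stationary dishes at each fixation time and give both groups shams. Travelling shams alone cannot reveal the loss of a signal they never had.
5. Set the border at two thirds of peak film intensity. Check that a dose at the film's detection limit produces no response, to exclude unseen direct exposure as the cause.
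6. Score 100 × positive nuclei / total nuclei in concentric rings and subtract the matched sham percentage. Validate against high-magnification foci, since the signal may involve only about one nucleus in ten or fewer.
7. Subtract the moved excess from the stationary excess in a band selected in advance, such as 1.5–3 mm out. This estimates the handling bias. Save absolute scores as well as border-normalised curves, which show only shape.
8. Mark transported results lacking this comparison as probable underestimates, and apply no borrowed correction factor. The effect has little evidence behind it and may not persist at 2 or 4 hours, so check each time separately.
9. To test the relay, use hemichannel or purinergic blockers. These also reach irradiated cells, so isolate bystander signalling by electroporating impermeant calcium or IP3 inhibitors outside the spot beforehand, with vehicle controls.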